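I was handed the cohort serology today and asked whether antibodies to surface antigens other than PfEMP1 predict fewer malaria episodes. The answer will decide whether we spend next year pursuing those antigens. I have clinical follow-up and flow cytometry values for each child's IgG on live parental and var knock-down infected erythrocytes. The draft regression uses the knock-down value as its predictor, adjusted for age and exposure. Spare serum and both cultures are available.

Before fitting anything, I need to know what that predictor measures. Perhaps half of the knock-down signal is IgG on residual PfEMP1, so protection associated with PfEMP1 could be credited to other antigens. Halving the column won't help, because the contribution will vary between children.

We have no matched SBP1 knockout, so I need new staining. Trypsin sounds too blunt, but 10 µg/mL generally cuts PfEMP1 while reportedly sparing RIFINs, which are cleaved at 1 mg/mL.

I'll give both lines either PBS or 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, inhibit, wash and stain at 1:10. After subtracting uninfected and naive backgrounds, my predictor will be T, the digested knock-down signal. Mock parental minus T will represent PfEMP1 in the model.

The support for this is slim, so I'll first look for a plateau over 0, 5 and 10 µg/mL, confirm that our parental variant is sensitive, and blot for RIFIN and STEVOR survival. Even if T predicts protection, it won't tell me which antigen matters.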